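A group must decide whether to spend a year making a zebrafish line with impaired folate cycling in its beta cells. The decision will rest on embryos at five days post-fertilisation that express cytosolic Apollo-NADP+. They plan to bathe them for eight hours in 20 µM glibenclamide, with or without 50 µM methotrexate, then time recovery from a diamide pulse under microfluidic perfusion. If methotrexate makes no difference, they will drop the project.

**1. Would a negative result justify dropping the project?**

No. In these embryos, methotrexate given for the final hour lowers the NADPH/NADP+ plateau reached after the pulse, but giving it throughout the stress removes that drop. Half-time does not detectably change even with late addition. Both the schedule and the readout would therefore miss the effect.

**2. Why would longer inhibition show less?**

Stress probably enlarges the NADP+ pool through NAD kinase and recruits folate cycling to reduce it. Brief methotrexate would leave the extra NADP+ oxidised, while prolonged exposure would also inhibit the kinase and stop it forming. Late addition works whether or not this explanation is right.

**3. What experiment should decide the investment?**

Keep all eight hours of glibenclamide, adding methotrexate or vehicle at hour seven, with 10 to 15 embryos per group and unstressed controls. Record anisotropy, r, through five minutes of baseline, five of 10 mM diamide and ten of washout. Report half-time, but base the decision on whether methotrexate makes r(20 min) − r(5 min) more negative.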